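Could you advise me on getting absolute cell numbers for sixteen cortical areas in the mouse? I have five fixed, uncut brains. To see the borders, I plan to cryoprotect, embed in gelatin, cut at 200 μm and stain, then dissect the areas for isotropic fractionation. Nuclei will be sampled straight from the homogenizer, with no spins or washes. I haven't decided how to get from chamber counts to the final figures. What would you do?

Most people would worry about nuclei being poured off with a supernatant, but you have no washes, so that can't happen.

Look further upstream, where one object becomes a great many scraps. Every operation on a scrap is a chance to leave behind an amount too small to see, and enough operations can remove a substantial share. Counting carefully at the end cannot reveal what never arrived.

Your scraps are the pieces of each area, lifted from section after section. If you simply multiply concentration by volume, your figures will probably be too low. Cortex prepared this way can sum to 25-30% less than intact cortex, even unwashed and with every visible piece collected. Nuclei split by the blade explain only a few percent, and the rest probably builds up during cutting, trimming and transfer.

So leave one hemisphere of each mouse unsectioned, dissect its cortex whole and count it. Use identical outer limits and the same rule for white matter on both sides, or a mismatch will pass for loss. Homogenize each area from the sectioned side in a known volume, such as 500 μl with DAPI. For each mouse, calculate F as the intact total divided by the regional sum, and multiply its areas by F before averaging. Expect something near 1.4, although that figure rests on little evidence. Check that your five factors are similar, and publish them beside the raw counts.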